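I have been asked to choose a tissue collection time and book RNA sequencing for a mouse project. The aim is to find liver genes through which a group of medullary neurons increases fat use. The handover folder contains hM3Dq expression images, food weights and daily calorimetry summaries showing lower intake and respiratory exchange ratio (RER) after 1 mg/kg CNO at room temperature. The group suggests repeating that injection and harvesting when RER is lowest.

The gene list will describe whatever state the mice are in, so I need to establish that state first. At 1 mg/kg, these neurons might be driving something close to torpor. I could end up sequencing the liver's response to cooling and undereating, and choosing the deepest RER could favour exactly that. Good expression images do not settle it.

My order of work will be as follows.

1. I will retrieve the raw gases in ml/h and compute hourly expenditure as (3.941 × VO2 + 1.106 × VCO2)/1000 kcal/h. A slump of a couple of hours could vanish in these summaries.
2. I will compute fat oxidation as 1.67 × (VO2 − VCO2) mg/h. RER, or VCO2/VO2, only tells me fat's share, which can rise without more being burned.
3. I will house mice in the calorimeter for three settling days and three baseline days, log room temperature, and compare vehicle with 0.03, 0.1, 0.3 and 1 mg/kg. I need body temperatures before each injection and at 2 and 24 hours.
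4. I will pick the lowest dose that shifts RER while expenditure and temperature hold steady. This is the decision that matters most. It could be around 0.03 mg/kg, but that figure comes from a single population in male mice, so our own curves must decide.
5. At that dose, I will remove food an hour before daytime injection and see whether RER sinks below the vehicle plateau. Slower stomach emptying would remain a possible contributor.
6. I will set the harvest time from those traces and withhold food equally from both groups.

If no dose separates fuel use from the slowdown, I will tell the group that sequencing would capture both together. The booking can wait until we know.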